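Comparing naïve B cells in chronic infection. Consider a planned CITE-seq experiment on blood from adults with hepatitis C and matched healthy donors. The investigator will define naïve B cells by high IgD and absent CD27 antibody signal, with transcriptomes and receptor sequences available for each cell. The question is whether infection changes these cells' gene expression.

Such gates can admit many cells otherwise classified as memory, and disease-related variation in their share can mimic altered expression. Laboratories disagree on the extent, and fluorescence-sorted cells look considerably purer, so each experiment needs checking.

Since reusing the selection markers cannot establish identity, compare heavy-chain isotypes and mutations with memory controls in several donors per group. Extra CD20, CD21 and CD24 gates lose cells, are supported only computationally, and can leave confounding intact. Reserve them for demonstrated contamination, and keep conventional gates when every group is unswitched and nearly unmutated.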